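Any treatment that reaches a cell's production machinery can change the very thing you were using to watch its effects. Consider an experiment on chromosome binding. You switch on an introduced gene, destroy the activating cofactors CBP and p300, and ask whether its protein still binds. Unexpectedly, the cells can make more of that protein, possibly disguising weaker binding by each molecule. Giving equal inducer did not guarantee equal supply.

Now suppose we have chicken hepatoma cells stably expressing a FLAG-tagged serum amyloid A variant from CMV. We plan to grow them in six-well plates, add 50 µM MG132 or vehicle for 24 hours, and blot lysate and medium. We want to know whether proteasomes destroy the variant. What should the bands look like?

Most of you will say darker. But once again we are assuming that an introduced gene keeps a steady output in heavily perturbed cells. MG132 replaces cofactor removal, the constitutive promoter replaces the fixed inducer dose, and degradation replaces binding as the thing we hope to see. If supply drops enough, it will swamp any rescue, and you may wrongly acquit the proteasome.

Expect weaker bands, possibly severalfold weaker in both fractions. Under these conditions the transcript falls despite its CMV promoter. That is a particular fact about this line, with no known mechanism, and in some systems CMV expression rises instead. Nor do we have an inducer to adjust. So pilot 1–10 µM for 2–8 hours, seeking the mildest exposure that builds up polyubiquitin while sparing viability and transgene mRNA. Measure that mRNA beside every blot, and if it falls along with the protein, turn to a short chase.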